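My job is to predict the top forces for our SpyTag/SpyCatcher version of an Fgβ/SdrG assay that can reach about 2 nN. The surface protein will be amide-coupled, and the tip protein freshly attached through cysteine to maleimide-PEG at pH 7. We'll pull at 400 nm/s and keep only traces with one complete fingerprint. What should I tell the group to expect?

Multiple tethers could inflate the forces, but the fingerprint filter deals with those.

What bothers me is that a component used all day in one assay becomes disposable in the other. Anything that it gains through service will be missing from the disposable version.

That component is the tip anchor. With a reversible handle it is stretched again and again, which probably strengthens it by hydrolyzing the succinimide ring. Under covalent pickup it gets one pull, most likely ring-closed. The amide on the surface won't rescue it, since the links are in series. Promising more than 2 nN would set us up to misdiagnose a healthy experiment.

I'll tell them to expect a lower maximum than before, with the amount to come from a pilot. I'll compare medians and upper percentiles at matched loading rates. To test my explanation, I'll also give some tips mildly alkaline buffer after coupling and check that their protein still works. Higher forces would point to the closed ring, while no change could mean incomplete hydrolysis or another weak link.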